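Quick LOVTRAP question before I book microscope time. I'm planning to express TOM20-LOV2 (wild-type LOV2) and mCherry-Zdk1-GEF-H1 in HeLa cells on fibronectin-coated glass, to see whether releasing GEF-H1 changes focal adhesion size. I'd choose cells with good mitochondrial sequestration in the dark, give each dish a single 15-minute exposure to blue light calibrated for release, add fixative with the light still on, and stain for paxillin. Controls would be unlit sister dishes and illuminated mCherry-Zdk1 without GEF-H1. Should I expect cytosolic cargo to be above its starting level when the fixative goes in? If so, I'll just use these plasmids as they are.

Is the LOV2 population in the same condition at minute fifteen as at minute one? Individual wild-type molecules return to the dark state within tens of seconds, but continued illumination excites them again. Release should therefore settle at a plateau. Flavin photodamage is a risk under excessive light, though nothing about an exposure calibrated for release points to that, and a slower mutant would offer little here.

Does leaving the mitochondria mean becoming soluble? Not entirely. Full-length GEF-H1 binds microtubules, where it is inhibited, so released cargo will divide between bound and free pools. That could blunt the adhesion response. Still, adding cargo to this exchange should raise both pools, even if the soluble gain is smaller than the mitochondrial loss suggests.

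The cells will also differ in their ratio of anchor to cargo. Those with too little anchor will have free GEF-H1 before illumination and little left to release. Choosing cells with good dark sequestration deals with that, while the unlit sisters account for residual leak and the illuminated mCherry-Zdk1 cells account for blue light itself.

What about fixation, which the plan treats as a single moment? Formaldehyde immobilizes proteins over seconds to minutes, overlapping with LOV2 recovery. If the light went off just after addition, some cargo could return to mitochondria, and the fixed image would understate release. But the question concerns the level when fixative arrives, and the light is still on then. The measured outcome is also adhesion size, which generally changes over minutes and requires working signaling and contraction. Brief recapture in a cell already being fixed is unlikely to undo it.

So yes, expect cytosolic cargo to be above its dark starting level when the fixative goes in. Whether that rise is enough to change adhesions is what the experiment will tell you. Use the plasmids as they are and book the microscope.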